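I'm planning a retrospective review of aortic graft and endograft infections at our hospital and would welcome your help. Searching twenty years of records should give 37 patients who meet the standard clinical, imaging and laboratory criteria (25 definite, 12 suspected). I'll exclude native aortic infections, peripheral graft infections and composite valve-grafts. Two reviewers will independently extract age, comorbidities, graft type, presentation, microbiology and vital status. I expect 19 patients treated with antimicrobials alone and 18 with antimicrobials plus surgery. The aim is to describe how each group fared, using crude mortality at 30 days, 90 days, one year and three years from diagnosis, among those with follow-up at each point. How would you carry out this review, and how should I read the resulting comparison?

Let's ask what each step does besides its intended job. Sorting by treatment also sorts by prognosis: frail patients are often refused surgery, while bleeding or fistula forces it. Either effect could rival any treatment benefit, so we record why each decision was made.

Starting the clock at diagnosis also credits surgery with the time survived while waiting. Anyone who dies awaiting an operation lands in the antimicrobial group, where one death adds about five percentage points. We therefore extract intended treatment and operation dates.

Requiring follow-up can also drop recent survivors while retaining recent deaths. That matters little at 30 days but could inflate three-year mortality, so we count only patients diagnosed long enough ago and check vital status against a registry.

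None of this defeats a descriptive aim. We fix the definition of diagnosis date, extract as planned, and report deaths over denominators with exact intervals, repeating for the 25 definite cases. We then read the figures as how two differently selected groups fared, each uncertain by roughly 20 percentage points either way. Lower surgical mortality would not establish benefit, and similar mortality would not establish equivalence.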